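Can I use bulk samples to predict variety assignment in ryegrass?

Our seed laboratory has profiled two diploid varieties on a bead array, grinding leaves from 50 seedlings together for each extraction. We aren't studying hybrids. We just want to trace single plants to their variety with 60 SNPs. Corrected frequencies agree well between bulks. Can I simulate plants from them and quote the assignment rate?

That rate may be optimistic. Bulk intensities can exaggerate varietal differences, possibly by missing rare alleles, even when bulks agree. Type some seedlings both separately and bulked to measure the excess Fst. Reset 0 and 1 to 0.025 and 0.975 initially. In both varieties, swap each frequency f for the first Beta(kf, k(1 − f)) draw closer to the other variety. Start with k = 200, reducing it until panel Fst loses at least that excess, then simulate. This is only a conservative heuristic, so verify it with known plants from independent lots.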